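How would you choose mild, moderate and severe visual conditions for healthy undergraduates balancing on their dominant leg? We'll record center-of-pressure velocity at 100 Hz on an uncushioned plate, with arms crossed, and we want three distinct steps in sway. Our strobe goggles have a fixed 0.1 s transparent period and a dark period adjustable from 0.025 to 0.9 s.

**Best answer:** Be careful with any adjustment that drags a second variable along with it. Evenly spaced settings then needn't give evenly spaced responses, or even responses in the right order, because the second variable may push the other way.

On your goggles, more darkness always means slower flicker. Dark periods of 0.1, 0.23 and 0.47 s look like a tidy series at 50%, 70% and 82.5% occlusion, yet they run at about 5, 3 and 1.75 Hz. You would probably get one level of difficulty under three names.

The dial isn't a dose scale. For healthy adults in this stance, sway rises substantially by about 50% occlusion and then changes little, for reasons not yet established. With chronic ankle instability, the faster setting may even be the harder one, so don't export your labels to patients.

Pilot dark periods of 0.025, 0.05, 0.1 and 0.47 s alongside eyes-open and eyes-closed trials, counterbalancing the order. The first two give 20% and 33% occlusion, but flicker faster still, so their ranking must be measured too. Name conditions mild, moderate and severe only if their velocities separate. If they don't, try flicker-free dimming.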